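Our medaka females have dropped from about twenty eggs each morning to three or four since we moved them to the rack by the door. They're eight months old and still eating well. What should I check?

Check the light first. Medaka need long days to keep laying, and a rack by the door may have a different timer, dimmer lighting or corridor light at night. Age or illness is unlikely given the timing and their appetite.

1. Confirm that the tanks get 14 hours of light and 10 of real darkness. Compare brightness with the old rack using a phone lux meter, then add a timed LED strip or screen out stray light as needed.
2. Log the water temperature for two days with a min/max thermometer. Aim for 26 to 28 °C, and add a heater or draft shield if it dips overnight.
3. Watch for traffic and door slams around lights-on, when they spawn. Cover the exposed side and keep that first hour quiet.
4. Make sure they still get two or three feeds daily and have the same males. If the rack has separate water, test ammonia, nitrite, pH and conductivity.

Also look within half an hour of lights-on one morning, since an earlier timer or stronger flow could mean eggs are shed and eaten before you arrive.

The quickest test is to move one tank back. Expect improvement in one to two weeks, and if only that tank recovers despite your fixes, move the other breeders back too.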